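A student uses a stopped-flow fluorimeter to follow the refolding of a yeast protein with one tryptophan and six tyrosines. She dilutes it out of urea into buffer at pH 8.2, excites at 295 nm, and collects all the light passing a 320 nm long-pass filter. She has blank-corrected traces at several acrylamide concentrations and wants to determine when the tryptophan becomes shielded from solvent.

A filtered detector sums the light from every emitter, and at 295 nm those emitters can include ionized tyrosine.

**Question 1. Why might these traces misreport burial?**

Folding can lower a tyrosine's pKa to around 8, creating tyrosinate during the reaction. Its 340-345 nm emission passes the filter and survives blank correction. The initial quenching slope at each time then averages the emitters by intensity, so it can overstate or understate tryptophan exposure.

**Question 2. Which control should come first?**

She should refold a tryptophan-free mutant with identical concentration, pH and optics. If it stays dark throughout, the ordinary analysis holds. Otherwise, she should compare the pH dependence of its 295 nm absorbance with that of free tyrosine. An increase near pH 8 suggests tyrosinate, provided contamination and unfolding are ruled out.

**Question 3. How can she follow the site if the mutant emits?**

Subtracting traces is approximate, because mutation may change the background. She should substitute 7-azatryptophan for the tryptophan, illuminate at 310 nm and observe near 380 nm, after checking that unlabelled protein is dark there and that labelling preserves activity and folding kinetics.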